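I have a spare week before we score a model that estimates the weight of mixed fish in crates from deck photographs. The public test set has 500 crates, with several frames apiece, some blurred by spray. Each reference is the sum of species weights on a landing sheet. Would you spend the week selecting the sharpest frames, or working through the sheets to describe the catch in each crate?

Consider how large an error each source can produce. A poor picture usually yields a guess that is still in the normal range, whereas a total compiled from written entries can be wrong by orders of magnitude. A handful of misses that big will dominate a score, however good the other predictions are.

Suppose that 4.5 kg of haddock appears on a sheet as 450 kg. That alone adds about 0.9 kg to your mean absolute error, and turns a 2 kg residual standard deviation into about 20 kg. The model would look useless, and no sharper frame would rescue it. These sheets may be clean, but you'll only know by looking.

I'd take the sheets, and make the job an audit. With predictions out of sight, flag totals beyond a crate's capacity, unusual weights for each species, and entries that disagree with their total. Examine the matching photographs. Leave real heavy catches alone, amend weights only where independent evidence supports it, and redo the sums. Records beyond repair come out of the amended set. Finally, score identical predictions against the released and amended references, and present both alongside your log of changes and exclusions.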